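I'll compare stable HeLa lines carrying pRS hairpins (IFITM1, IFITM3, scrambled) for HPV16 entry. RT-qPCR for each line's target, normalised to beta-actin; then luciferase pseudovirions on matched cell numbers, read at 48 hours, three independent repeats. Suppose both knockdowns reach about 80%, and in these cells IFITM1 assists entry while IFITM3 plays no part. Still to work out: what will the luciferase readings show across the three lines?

The IFITM1 knockdown line should give less luciferase than the scrambled line, and the IFITM3 knockdown line should read about the same as scrambled.

Pseudovirions do not replicate, so the signal at 48 hours reflects how much reporter plasmid reached the nucleus and was expressed in a single round. With matched cell numbers and a dose in the linear range, less entry means less light. Removing most of a protein that assists entry will lower the reading, while removing one with no role will leave it unchanged.

The drop need not be 80%. That figure describes mRNA, some protein will remain, and a factor that assists entry may not be essential for it. I expect a partial reduction, well above the background of uninfected wells, but cannot predict its size from the knockdown.

The two genes share a good deal of sequence, so could one hairpin silence both? If the IFITM1 hairpin also lowered IFITM3, the readings would not change, since IFITM3 plays no part here. Only the reverse matters, and the IFITM3 hairpin would have to remove a substantial share of IFITM1. That generally takes a near-perfect match across the roughly 21-nucleotide guide, which relatedness between the genes does not by itself imply. IFITM3 has an N-terminal extension and untranslated sequence that distinguish it from IFITM1, and nothing here suggests that the hairpin targets a shared stretch. Aligning it against the IFITM1 transcript takes minutes, and the prediction stands without assuming such a match.

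For each repeat, I will subtract the uninfected background and express the readings relative to scrambled, then compare log-transformed signals with repeat as a blocking factor. With scrambled set to 100%, IFITM3 knockdown should scatter around 100% and IFITM1 knockdown should fall consistently below it.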